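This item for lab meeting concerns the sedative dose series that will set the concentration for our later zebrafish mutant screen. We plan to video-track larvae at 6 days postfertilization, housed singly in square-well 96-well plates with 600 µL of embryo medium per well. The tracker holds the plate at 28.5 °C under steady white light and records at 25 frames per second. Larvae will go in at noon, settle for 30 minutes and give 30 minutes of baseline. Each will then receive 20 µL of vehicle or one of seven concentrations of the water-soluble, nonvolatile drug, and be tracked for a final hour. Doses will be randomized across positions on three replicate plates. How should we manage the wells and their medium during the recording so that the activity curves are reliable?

My first thought is to fill the wells, dose once and otherwise leave them alone, but I want to check whether the medium could change enough to imitate sedation.

Evaporation is the obvious candidate in a warm, open plate. The run lasts 30 + 30 + 60 = 120 minutes. If I assume a loss of 5 µL per well per hour, that is 10 µL out of 600, under 2%. Even three times that is only 5%, small beside the usual twofold or threefold dose steps. Randomized positions also keep edge losses from tracking dose, so I see no reason to top up or seal.

Could oxygen run low? Air-saturated medium holds about 0.24 nmol per µL, giving 600 × 0.24 = 144 nmol. Assuming a larva uses 10 nmol per hour, it takes 20 nmol. Triple that would still leave more than half, even ignoring resupply from the surface. The drug is soluble and nonvolatile, so I have no particular reason to expect losses that would justify replacing the medium.

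The addition itself will probably startle the larvae, but vehicle wells get the same disturbance. It is only 20/620, about 3% of the final volume, so even a solution 6 °C cooler would shift the well by just 6 × 0.03, roughly 0.2 °C. Vehicle controls likewise account for afternoon drift in activity.

That leaves capacity. Assuming typical square wells about 8 mm wide, 620 µL over 64 mm² stands nearly 10 mm deep. That fits common plates of this type, though some have little room to spare.

I would therefore run it as planned, with wells open and no topping up, exchange or aeration, adding the 20 µL gently and consistently. My one precaution is to confirm beforehand that our plate holds 620 µL without spilling between wells. I am quite confident that changes in the medium over two hours will be too small to distort the curves.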